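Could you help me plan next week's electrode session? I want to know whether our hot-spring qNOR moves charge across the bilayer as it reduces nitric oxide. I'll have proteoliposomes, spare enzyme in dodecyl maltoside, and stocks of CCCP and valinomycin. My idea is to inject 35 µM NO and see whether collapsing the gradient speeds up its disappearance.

Start with the spare enzyme. Measure its rate untreated, with solvent, and with each ionophore at the dose you intend, then keep one that changes nothing. CCCP alone at 10 µM is a reasonable candidate. It spares one qNOR that valinomycin slows in detergent, though the evidence is thin. The two give similar stimulation in that enzyme's liposomes, so valinomycin hasn't been shown to hide anything there.

Next, let separate coupled and uncoupled runs use up all their NO. Find the concentration where your rate peaks, and divide the uncoupled slope by the coupled slope at that concentration. This matters because the qNOR I mentioned is fastest at 5–10 µM and inhibited above roughly 20 µM, an effect clear in liposomes only once they are uncoupled. If yours behaves likewise, reading just after injection will shrink your ratio.

Finally, repeat with another donor system, confirm that non-electrogenic cNOR vesicles aren't stimulated with a shared donor at similar turnover, and check tightness through the oxygen ratio of a co-reconstituted aa3 oxidase. If those pass and your ratio reproducibly exceeds 1, report support for electrogenicity, without claiming proton pumping.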